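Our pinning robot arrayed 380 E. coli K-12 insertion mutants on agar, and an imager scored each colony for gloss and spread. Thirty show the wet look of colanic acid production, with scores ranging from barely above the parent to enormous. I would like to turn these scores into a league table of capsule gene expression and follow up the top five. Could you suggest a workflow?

Keep all thirty, because the images cannot supply that table. Gloss and spread can mainly reflect polymer released from cells, so a faintly wet mutant that holds on to its capsule could have far higher expression than your top five. Reversing the order is not justified either.

Grow the candidates in matching broth at the same temperature, and rank them by wza RT-qPCR, normalized to 16S rRNA and then the parent. Test-spin each culture first. Encapsulated cells may stay suspended, so if the liquid remains cloudy, extract RNA from unspun culture.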